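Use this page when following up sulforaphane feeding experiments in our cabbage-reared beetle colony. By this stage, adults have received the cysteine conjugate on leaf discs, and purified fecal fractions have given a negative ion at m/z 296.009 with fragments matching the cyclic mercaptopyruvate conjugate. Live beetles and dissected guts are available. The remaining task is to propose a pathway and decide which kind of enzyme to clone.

1. Run LC-MS on fresh crude extract before any cleanup, including controls from a precursor-free diet. Look for the 4-amino analogue at m/z 295.025, which elutes before your hydroxy product on reversed phase. It converts spontaneously to that product during solid-phase extraction and preparative HPLC, so purified material cannot establish transamination.

2. Measure both peaks after every purification stage, and reinject the collected amino fraction at intervals. Hydroxy signal growing as amino signal fades shows conversion, whose rate is unmeasured.

3. To obtain the amino form for NMR, extract freeze-dried feces with pure water, wash with dichloromethane to remove any co-eluting nitrile, proceed straight to preparative HPLC, and freeze-dry. Some conversion will still occur. Acid is not a proven cause, and the compound remains detectable in crude 0.1% formic acid extracts.

4. Feed conjugate prepared with [¹³C₃,¹⁵N]cysteine. Transamination removes the nitrogen, and carbon labels alone cannot show its fate. Expect shifts of four daltons for the amino form and three for the hydroxy form. Both land at nominal 299, so rely on retention time.

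5. Check for overlap with the cysteine conjugate, which can co-elute with the amino form. The latter's ³⁴S isotopologue shares the conjugate's nominal m/z of 297, or 301 when labeled.

6. If ¹⁵N is retained, prioritize enzymes that oxidize amino groups, such as L-amino acid oxidases, since an imine could cyclize with its nitrogen intact. Before cloning, follow both products over time in gut extracts with and without oxygen or a keto acid acceptor. Pursue aminotransferases if a keto acid is required and the amino form is missing even from fresh samples and short incubations.

7. Draw the cysteine conjugate leading through the amino form to the hydroxy form. Mark oxidation as proposed, and the final step as spontaneous and possibly occurring in workup. State that hydroxy amounts may include converted precursor.

Support is limited to one beetle species and one isothiocyanate. The enzyme, the amount of amino form and the share of hydroxy form made in vivo are unknown, and parallel transamination remains possible.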